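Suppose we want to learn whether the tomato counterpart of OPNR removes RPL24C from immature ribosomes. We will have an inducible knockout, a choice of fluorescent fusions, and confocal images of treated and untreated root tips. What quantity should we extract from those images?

Cytosolic fluorescence sums free and particle-bound fusion, so more binding need not mean more light. Retention should show most clearly when a reporter starts nuclear and gets stranded outside.

In Arabidopsis meristems, RPL24C-YFP instead starts bright in the cytosol and, for unresolved reasons, dims after OPNR complex knockout, despite native RPL24C enrichment in knockout callus 60S fractions. Nuclear YFP-NOG1-1 does gain cytosolic signal. Tomato needs checking for both behaviours.

We therefore try YFP-NOG1-1 as an indirect reporter, calculate induced minus mock cytosolic intensity after background subtraction, and assess RPL24C itself by mass spectrometry of cytosolic 60S fractions.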